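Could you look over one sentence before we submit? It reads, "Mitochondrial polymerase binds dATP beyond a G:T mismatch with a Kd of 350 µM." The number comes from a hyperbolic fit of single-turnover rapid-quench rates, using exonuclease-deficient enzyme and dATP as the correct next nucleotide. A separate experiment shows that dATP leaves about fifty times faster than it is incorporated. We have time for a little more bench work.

Change "Kd" to "Km", and describe it as a property of incorporation until you have measured binding. Fast release makes the two equal only if no further step depends on dATP concentration. A weakly bound second nucleotide that stimulates chemistry could leave your hyperbola intact while placing its midpoint severalfold, even tenfold, too high. That mechanism is inferred from a single system, but yours is testable.

Spend your bench time first on an equilibrium titration. Use a functionally validated conformational fluorophore and excess dideoxy-terminated DNA, begin at low micromolar dATP, and correct for dilution and inner-filter effects.

Next, fit stopped-flow rates at fixed free magnesium to kobs = kclose[dATP]/(Kground + [dATP]) + kopen. Compare kopen with release from the same complex, and Kground/(1 + kclose/kopen) with the titrated net Kd. Because the dideoxy end may change binding, repeat with the normal primer and fit globally with matching quench data. Introduce an activated branch only if a discrepancy persists. Your revised sentence should state ground-state Kd, net Kd and Km, identifying the primer for each.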